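When does a manipulation become a lesion? Removing an inhibitory receptor subunit from adult mouse hypothalamic neurons first excites them, then can kill them, probably by overexcitation. Daily rhythms lost weeks later may be wrongly attributed to changed signalling.

In cultured sensory neurons, a fragment that dislodges a Golgi scaffold protein lowers survival over days, possibly by building up there. Dying cells sprout no axons and swell the count of blocked regrowth. Both readouts confuse absent function with controlled function.

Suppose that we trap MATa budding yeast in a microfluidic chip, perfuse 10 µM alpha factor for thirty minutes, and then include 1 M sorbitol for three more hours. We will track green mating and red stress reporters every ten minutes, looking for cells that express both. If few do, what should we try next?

A missing response after hours of stacked treatments is ambiguous, because accumulating harm also silences cells. The perfusion matches the deletion or fragment, and lost green output matches the lost rhythms or axons. Since dead yeast can also fluoresce red, we could wrongly infer that cells choose one pathway.

With simultaneous addition in ordinary cultures, this mixture kills about a third within two hours, whereas only about 6% die with 0.75 M KCl as the osmolyte. The cause is unresolved, and our chip and order of addition need their own check.

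1. Try 0.75 M KCl before increasing any dose.
2. Run untreated, single and combined treatments in the chip.
3. Count several hundred cells with 0.01% methylene blue at baseline, two hours and the endpoint, using parallel chambers.
4. Perfuse reporter-free cells to expose false red signal.
5. Exclude dead cells independently of the reporters, and report their fraction.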